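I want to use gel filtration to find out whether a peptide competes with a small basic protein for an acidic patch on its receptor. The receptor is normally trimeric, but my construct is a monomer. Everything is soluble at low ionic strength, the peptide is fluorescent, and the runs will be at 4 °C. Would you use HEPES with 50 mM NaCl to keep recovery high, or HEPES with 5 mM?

**Best answer:** You intend to read loss of binding from a procedure that can itself cause that loss. Whatever is delicately attached may come off during preparation, regardless of the treatment under study. Cytometrists meet this when warm enzymes used to harvest macrophages reduce a surface marker's signal, probably by clipping it.

Your buffer's ions shield the patch, and the column separates whatever dissociates. At 50 mM you may have no complex left to compete with, and could miss a good competitor or credit a useless one.

Choose 5 mM. Charge-driven complexes can function in medium yet largely dissociate on a column at just 10 mM NaCl, though that threshold comes from a single pair. Dialyse both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and prepare salt-free peptide, since adding just 3% of a 150 mM stock nearly doubles the salt. Sacrifice recovery of the free basic protein, which may cling to the resin, and establish co-elution without peptide first. Then check binding and competition by thermophoresis in running buffer with 0.05% Tween 20.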